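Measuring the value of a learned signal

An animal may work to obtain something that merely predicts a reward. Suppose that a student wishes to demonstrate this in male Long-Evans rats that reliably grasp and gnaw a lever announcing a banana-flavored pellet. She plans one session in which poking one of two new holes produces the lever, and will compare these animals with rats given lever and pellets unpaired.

Her plan is reasonable. About four daily tests are advisable when the lever predicts ethanol, because preference for the active hole can then go undetected at first and appear only on certain later days. Here the lever predicts food. Food cues commonly support a new response within one session, most strongly in sign-trackers such as hers, which engage the lever during training.

She should replace the food cup with the lever, place a hole on each side and counterbalance which is active. No pellets are delivered. A suitable program presents the lever for 2.5 seconds following each of the first three active pokes and on a variable-ratio 2 schedule thereafter, while inactive pokes are merely counted. Recording lasts 30 minutes from the first active poke, with a 60-minute cutoff for rats that never make one.

Each rat's score is its active count minus its inactive count. Laboratories differ in what they find, including whether other rats besides sign-trackers show the effect, so she should check its size in her own animals by plotting both groups' scores with confidence intervals. She can then make her planned comparison from that one session.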